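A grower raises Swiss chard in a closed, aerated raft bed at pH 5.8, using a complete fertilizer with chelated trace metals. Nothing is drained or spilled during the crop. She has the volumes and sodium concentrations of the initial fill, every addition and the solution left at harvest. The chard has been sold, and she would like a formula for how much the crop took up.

A hasty balance can credit plants with twice their actual uptake when the element is manganese. Conservation of mass gives uptake = input − dissolved remainder − other losses, and for manganese those losses range from nothing to over half of what disappears.

Her analyses concern sodium, which neither precipitates nor evaporates under these conditions. With no drainage, other losses are negligible, and the ordinary formula holds. Whole-crop uptake = Σ(concentration × volume of the fill and each addition) − final concentration × final volume. Her existing records are enough.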